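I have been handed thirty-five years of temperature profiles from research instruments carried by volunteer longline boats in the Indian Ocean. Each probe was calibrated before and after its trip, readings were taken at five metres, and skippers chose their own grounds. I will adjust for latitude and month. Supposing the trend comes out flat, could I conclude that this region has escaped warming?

Sensor drift is the obvious objection, but calibration at both ends of every trip covers that.

I am less comfortable that the mixture of places is free to change over time. An average over unlike groups leans toward whichever group is gaining representation. Fly geneticists meet this when slow-growing cells occupy less of the developing wing in males than in females. Nobody knows why, but a batch with extra males can make those cells appear to be losing more heavily.

My groups are fishing grounds. If skippers gradually favoured cooler waters at the same latitude, that could cancel real warming, and I would wrongly announce a refuge. For this fleet it is only a suspicion, and a move toward warmer grounds would exaggerate warming instead.

Still, in open-ocean plankton recorder records the sampling bias can equal or exceed the warming after these very adjustments, probably because routes move. A flat line alone therefore won't support the conclusion. From one gridded temperature product I will extract the cells and months fished, weighted like my profiles, and also the entire region. I will fit month, centred latitude and year to both and compare slopes and intervals. If they differ, I will plot longitude against year and refit on consistently visited cells, which should narrow the gap if movement is responsible. While any disagreement remains, my result describes only the places fished.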